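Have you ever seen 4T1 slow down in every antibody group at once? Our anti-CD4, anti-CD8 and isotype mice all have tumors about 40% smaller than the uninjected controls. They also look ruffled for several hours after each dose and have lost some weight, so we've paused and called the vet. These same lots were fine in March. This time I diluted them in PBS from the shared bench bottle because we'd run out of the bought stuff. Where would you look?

I'd look at the bench PBS first. Ruffling after each dose, weight loss and slower tumors even with isotype fit endotoxin or microbial contamination, which can restrain tumors through innate activation.

- Test the PBS, leftover diluted antibody and each stock with an LAL or recombinant factor C assay, and culture the PBS and dilutions. Positive PBS with clean stocks would settle it.
- If the stocks are positive, they may have been contaminated since March and need replacing.
- If everything is clean, check the PBS's pH and concentration, in case it is 10× or contains azide, then check the antibodies for aggregates or a storage failure.

Keep the bottle for testing, and tell the vet that live bacteria are possible. Filtering or autoclaving won't reliably remove endotoxin.

Once the vet agrees, give a few mice antibody in unopened, endotoxin-tested PBS or injectable saline, alongside diluent alone, and follow their weight and appearance over two or three doses. If only the antibody mice react, change lots.

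I'd restart with fresh mice and a diluent-only group, since the inflammation could have altered the depletion effects even relative to isotype.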